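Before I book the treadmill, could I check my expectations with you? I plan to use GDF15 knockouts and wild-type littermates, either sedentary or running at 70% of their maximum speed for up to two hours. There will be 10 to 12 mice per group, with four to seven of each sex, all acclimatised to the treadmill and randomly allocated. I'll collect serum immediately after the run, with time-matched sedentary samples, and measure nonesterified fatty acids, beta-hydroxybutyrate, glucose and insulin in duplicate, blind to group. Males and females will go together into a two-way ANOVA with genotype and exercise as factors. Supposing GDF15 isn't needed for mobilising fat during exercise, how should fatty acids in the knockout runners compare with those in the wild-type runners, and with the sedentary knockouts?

The comparison between runners assumes that everything apart from genotype cancels, and the first thing to examine is the exercise itself. Speed is set individually and runs may end early, so a less capable genotype could run more slowly or for less time. Scaling to maximum speed, however, approximately matches relative intensity, which is a major determinant of fuel use. Knockouts would need to stop substantially earlier to show a clearly smaller fatty acid rise, and nothing given suggests such a deficit in these generally healthy mice. Recorded speeds and durations will show whether it occurred.

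Sex composition may also fail to cancel. With four to seven of each sex, the proportion of males could differ between groups by about 30 percentage points at worst. Even a 20% sex difference in fatty acids would then shift a group mean by only about 6%, which is small beside the expected exercise response. Adding sex to the model would account for it.

Finally, runners cannot eat, whereas sedentary mice might. Two hours without food can raise fatty acids somewhat, so leaving chow with the controls could enlarge the apparent exercise effect. It would do so in both genotypes, however, and would not create a genotype difference. Removing food from the sedentary mice for the same period makes the comparison cleaner.

If GDF15 is unnecessary for fat mobilisation, knockout runners should have fatty acid concentrations similar to those of wild-type runners and clearly above those of sedentary knockouts, by very roughly one and a half to two times. Catecholamines and falling insulin will still drive lipolysis. The ANOVA should show an exercise effect with no appreciable genotype effect or interaction, and the confidence interval on the interaction will indicate how large a contribution from GDF15 can be excluded.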